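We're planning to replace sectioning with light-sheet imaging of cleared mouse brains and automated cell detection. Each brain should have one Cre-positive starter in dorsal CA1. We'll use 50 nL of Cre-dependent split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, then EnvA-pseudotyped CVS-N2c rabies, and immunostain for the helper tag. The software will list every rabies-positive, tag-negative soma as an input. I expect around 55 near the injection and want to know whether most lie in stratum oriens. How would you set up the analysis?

Your software will faithfully count some cells that are not inputs. With these viruses in dorsal hippocampus, up to about 20 cells per brain become labelled near the injection even without Cre. They lack clear tag staining, so they meet your input rule, and a different microscope does not remove them. They could be over a third of your local count.

1. Inject a few no-Cre mice using the same virus lots, doses and coordinates. Match the survival time, since labelling in Cre-injected brains increases with time after rabies.

2. Clear, stain and image them alongside the experimental brains, with identical detection settings. Count local and distant cells separately.

3. Take the highest local control count. Any experimental brain at or below it is indistinguishable from background.

4. For each remaining brain, subtract that whole number from both the oriens count and the local total. The adjusted share is (oriens cells − control maximum) / (local cells − control maximum). Suppose 44 of 55 cells lie in oriens and the maximum is 19. The share drops from 80% to 25 of 36, about 69%, and the majority survives. With 33 of 55, it drops to 14 of 36, and the claim fails.

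5. Leave medial entorhinal counts uncorrected, because that region stays free of this background. Inspect other distant regions in the controls and account for any labelling there. Also check distant cells in experimental brains for the tag, since some AAV serotypes infect through axons and could create starters.

Is the subtraction certain to recover the true proportion? No. It deliberately assigns all the background to the category you favour, and the resulting share has not been validated as a measure of connectivity. It tells you whether your claim withstands the worst background you measured.

Report raw and adjusted shares, and conclude that oriens dominates only if it keeps its majority.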